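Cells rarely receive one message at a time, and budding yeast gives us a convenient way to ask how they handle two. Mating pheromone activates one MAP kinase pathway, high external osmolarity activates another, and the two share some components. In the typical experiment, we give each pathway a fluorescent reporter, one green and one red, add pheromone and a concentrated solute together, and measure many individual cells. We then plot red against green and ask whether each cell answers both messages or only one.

The answer can depend on which solute you pick, and your default should be KCl. Most people would reach for sorbitol because it is uncharged and yeast grow happily in it. Yet tolerating each stimulus does not mean surviving the pair. Two hours in 10 µM alpha factor and 1 M sorbitol can leave about one cell in three dead. With 0.75 M KCl the loss is around fivefold smaller, although the osmotic shock is stronger. Where do dead cells land on your plot? They make no more reporter and can emit spurious red light, so they form a convincing one-pathway cluster, even while survivors are using both pathways.

There are five things to do. First, prepare the stimuli at twice their final concentration in normal-strength synthetic complete medium: 20 µM alpha factor and 1.5 M KCl, or 1.12 grams in 10 mL. Add one volume to one volume of log-phase MATa cells.

Second, test survival with neither stimulus, each separately, and the pair. Use 0.01% methylene blue before addition, two hours in, and when you finish.

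Third, tally several hundred cells per condition and calculate the share that stain blue. With KCl, something near five or six percent at two hours is unsurprising. Much more means lowering a dose, and the separate treatments help you choose which. A gentler option is 0.5 M KCl.

Fourth, discard dead cells from the analysis on evidence other than reporter color, and state the share discarded. Identically treated cells lacking reporters show you what false fluorescence looks like.

Fifth, watch for around three hours, because osmotic stress makes the mating response late, and late can be mistaken for absent.

Take my numbers as rough guides, drawn mostly from a single strain background. We do not know why the solutes differ, so recount the dead whenever your conditions change. None of this argues against sorbitol when there is no pheromone.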